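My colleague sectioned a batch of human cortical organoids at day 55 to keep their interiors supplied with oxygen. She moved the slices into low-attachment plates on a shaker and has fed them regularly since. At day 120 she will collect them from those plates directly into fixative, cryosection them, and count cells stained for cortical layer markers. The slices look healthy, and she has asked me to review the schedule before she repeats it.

Her schedule is sound. Prolonged floating becomes a concern when living slices must later grip coated glass and grow across it. For that purpose, one keeps organoids whole, puts up with some core death, and plates within 1–3 hours of cutting.

These slices go straight from suspension into fixative, so nothing she measures depends on live attachment. Early sectioning helps preserve the interior cells she intends to count, and postponing it would only invite necrosis. She should cut the next batch at day 55 and carry on as before.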